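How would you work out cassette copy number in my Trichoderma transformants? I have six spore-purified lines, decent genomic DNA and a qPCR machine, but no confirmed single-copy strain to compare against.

Use qPCR against a native single-copy gene such as tef1, which removes the need for a single-copy transformant.

- Make a calibrator plasmid carrying both amplicons once each, linearise it, and run five tenfold dilutions. Aim for 100 to 150 bp products and 90 to 110% efficiency.
- Run each line in triplicate at about 1 and 10 ng, with parental DNA and water controls. Cassette quantity divided by reference quantity gives copies per haploid genome.
- If your cassette uses a native promoter such as cbh1, you can amplify that and calibrate against the parent instead. Subtract the native copy unless it was replaced.

Expect to distinguish one copy from two, but not five from six. Confirm your best lines by digital PCR, digesting first to separate tandem copies, or by Southern blot.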